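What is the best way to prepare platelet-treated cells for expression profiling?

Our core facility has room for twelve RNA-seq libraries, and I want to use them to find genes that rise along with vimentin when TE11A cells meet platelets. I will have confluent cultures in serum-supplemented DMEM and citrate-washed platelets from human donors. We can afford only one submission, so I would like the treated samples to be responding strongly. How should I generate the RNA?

Your most useful choice comes before extraction: put 2 mM EGTA in the culture medium. Simply adding platelets to DMEM does induce vimentin mRNA in TE11A cells, but this calcium chelator makes the induction stronger. Without it, you would be sequencing cells whose vimentin response falls short of what they can give.

Refresh the medium, add the EGTA, and add platelets right away to about 2 × 10⁷/mL. Keep to that dose, as anything over 3 mM nearly erases the response. Give the no-platelet controls identical EGTA medium, so that platelets are the only difference. Incubate for 18–20 hours, rinse the platelets off, and isolate RNA.

Will that definitely improve the profile? You can count on stronger vimentin induction in this system, and on 2 mM EGTA alone leaving baseline epithelial-to-mesenchymal transition gene expression unchanged. A similar gain for every other platelet-responsive transcript is not assured, so treat that as a possible bonus. Since your search is anchored on vimentin, prepare all twelve samples with 2 mM EGTA.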